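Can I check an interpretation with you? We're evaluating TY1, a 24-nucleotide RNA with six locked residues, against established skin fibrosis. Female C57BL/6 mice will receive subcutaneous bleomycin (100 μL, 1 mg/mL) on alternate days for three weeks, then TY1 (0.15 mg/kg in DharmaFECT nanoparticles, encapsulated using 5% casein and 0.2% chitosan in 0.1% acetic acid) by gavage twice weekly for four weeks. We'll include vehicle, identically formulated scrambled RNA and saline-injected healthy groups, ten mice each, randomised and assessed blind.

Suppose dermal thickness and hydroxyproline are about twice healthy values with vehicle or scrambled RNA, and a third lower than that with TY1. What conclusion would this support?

Let's put healthy skin at 1 and both diseased controls at 2. A third lower puts TY1 at about 1.33, so roughly two-thirds of the excess is absent. Now suppose we drew the wrong conclusion despite those well-behaved controls, and work backwards.

We might first suspect the gut, since none of our groups shows how much intact RNA is absorbed. Losses could be large even with locked residues and encapsulation. But they would push TY1 towards the controls, and we have a substantial difference. Poor delivery would complicate a negative result, whereas it can't manufacture this positive one. The identically formulated scramble also makes casein, chitosan, lipid or generic RNA exposure unlikely explanations.

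The other step we can't see is the state of the skin at week three. We would be wrong to claim reversal if it stood at about 1.33 then, and TY1 merely held it there while controls climbed to 2. That requires most of the excess collagen to accumulate after the last injection. Some continued deposition is possible, but three weeks of bleomycin normally produces substantial fibrosis, which tends to plateau and slowly recede after withdrawal. Pure prevention is therefore the less likely reading, although we would need a group collected at week three to demonstrate regression directly. Spontaneous recovery can't explain the difference itself, because the controls have the same four weeks to recover.

We can conclude that oral formulated TY1, started after fibrosis induction, substantially reduces skin fibrosis in these female mice, with thickness and collagen content agreeing and the scramble supporting sequence dependence. That is a therapeutic effect with incomplete normalisation. It leaves open whether TY1 reaches the skin or acts indirectly through gut or immune cells, but the efficacy conclusion holds either way.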